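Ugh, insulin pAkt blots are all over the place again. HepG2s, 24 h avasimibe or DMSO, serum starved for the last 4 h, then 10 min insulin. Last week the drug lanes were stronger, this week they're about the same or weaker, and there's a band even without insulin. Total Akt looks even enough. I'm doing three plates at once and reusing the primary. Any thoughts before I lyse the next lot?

I'd suspect timing across the three plates first, then the reused primary. Some basal pAkt is normal in HepG2s.

1. Stagger the plates so each gets exactly 10 minutes, with DMSO and drug, with and without insulin, on every plate. Wash and lyse on ice with fresh phosphatase inhibitors.
2. Use fresh primary, typically 1:1,000 in 5% BSA/TBST.
3. Keep confluence around 70 to 80%, maintain avasimibe during starvation, and use freshly diluted insulin at about 10 nM, since saturation hides differences.

Before lysing more, rerun both weeks' leftover lysates on one gel with fresh antibody. If they agree, it was the blotting; otherwise, look to the cells or handling. Should pAkt/total Akt still wander both ways over three tidy repeats, avasimibe probably has little effect.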